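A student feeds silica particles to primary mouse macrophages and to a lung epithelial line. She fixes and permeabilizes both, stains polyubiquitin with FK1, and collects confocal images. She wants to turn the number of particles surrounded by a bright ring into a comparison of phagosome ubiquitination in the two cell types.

FK1 binds polyubiquitin wherever it lies. Call the adjacent cytosol's mean intensity B, its standard deviation s, and the rim mean R. A ring is seen only when its excess stands above the surrounding fluctuations, so:

contrast = (R − B) / s

Brighter, more uneven cytosol lowers contrast even when the coat is unchanged. Ring counts can therefore fall without any biological loss, however many replicates are counted.

It follows that each cell type needs a known positive and negative, imaged at identical, unsaturated settings. The model is wild-type Legionella against translocation-defective dotA: roughly 55–80% of wild-type vacuoles usually score positive in intact mouse bone marrow-derived macrophages and U937 cells. Here, use deliberately damaged and undamaged phagosomes. If they separate clearly, count intact cells.

If cytosol hides the positive, remove B. Gently break both cell types, spin their postnuclear supernatants onto coverslips, then fix and stain, identifying phagosomes with a membrane marker.

Masking varies between labs for U937, is unconfirmed in Drosophila Kc167, and is untested for bead phagosomes, so let her controls decide.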